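When does a marker stop identifying a cell? CD115 is commonly read as a sign of macrophages, yet apparent dendritic cells in the resting mouse abdomen carry it as well. Unless the mixed subset is divided with another stain, RELMα, macrophages gain numbers that belong to their neighbors.

A genetic label can fail similarly. Atoh1-CreERT2 marks Merkel touch cells in mouse skin, but can mark mainly other cells in the mouth. These also respond to pressure, so attributing a response requires an independent stain, keratin 8. In each case, exclusivity was assumed beyond where it had been tested.

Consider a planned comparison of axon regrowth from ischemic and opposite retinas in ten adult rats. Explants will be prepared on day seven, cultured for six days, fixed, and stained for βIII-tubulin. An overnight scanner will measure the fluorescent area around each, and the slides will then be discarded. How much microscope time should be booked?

The schedule assumes that one label establishes identity in injured tissue. Wherever another population shares a label, its contribution is assigned to the target, and fast automated measurement simply repeats the error. Tubulin stands where CD115 and the driver stood, with axons as the intended objects. Extra labeled cells around ischemic explants would exaggerate regeneration, and discarding the slides would prevent a check.

In retina, ischemia increases the outward migration of Müller cells and astrocytes, some of which express βIII-tubulin. Area can therefore rise without new axons. Add the glial marker GFAP and a nuclear stain, and budget three-channel imaging around five to eight attached explants per retina, or 100 to 160 in all. Time a few to estimate the booking, including confocal sections wherever fibers overlie glia. Keep the slides until a blinded observer has counted the tubulin-positive, GFAP-negative axons crossing a line 200 µm from each edge.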